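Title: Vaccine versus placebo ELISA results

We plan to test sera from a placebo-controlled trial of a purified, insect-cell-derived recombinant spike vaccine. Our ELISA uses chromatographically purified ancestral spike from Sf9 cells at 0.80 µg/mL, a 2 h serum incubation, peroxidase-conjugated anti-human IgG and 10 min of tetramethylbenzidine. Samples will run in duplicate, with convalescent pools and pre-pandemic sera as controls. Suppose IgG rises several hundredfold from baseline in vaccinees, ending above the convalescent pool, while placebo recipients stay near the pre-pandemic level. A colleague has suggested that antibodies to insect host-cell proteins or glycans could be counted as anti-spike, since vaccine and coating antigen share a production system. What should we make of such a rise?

Your colleague has identified something that your controls would not cancel. Only vaccinees receive insect-derived material, so any antibodies induced against it would be absent from the placebo recipients, pre-pandemic sera and convalescent pools alike. Low readings in the negative groups show that pre-existing reactivity is small, but cannot exclude a vaccine-induced contribution.

The question is how large that contribution could be. Both preparations are purified, so host proteins should be a small fraction of the injected dose and of the 0.80 µg/mL coat, and only contaminants shared by both would count. To explain a several-hundredfold rise, these traces would have to sustain binding at dilutions where convalescent antibodies against the main coating protein have faded, while the spike itself, a strong immunogen, elicited little. That is very unlikely. Even if a tenth of the measured response were against host material, a 300-fold rise would become 270-fold.

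Glycans deserve separate thought because they sit on spike itself and survive purification. However, Sf9 cells mainly add short mannose-rich structures and little of the core alpha-1,3 fucose responsible for the familiar insect carbohydrate cross-reactivity. Some anti-glycan binding is possible, but it is unlikely to rival the response to the spike protein's many epitopes.

You should read the rise as a strong, vaccine-induced anti-spike IgG response, with at most a minor contribution likely from insect components. Exceeding the convalescent pool is credible, although it describes binding to this antigen relative to that particular pool and does not establish better neutralisation or protection. If your colleague wants direct reassurance, you could test a subset against mammalian-expressed spike or an unrelated Sf9 glycoprotein, but the main conclusion need not wait for that.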